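A cell biologist would naturally assume that a clear buffer merely holds cells while light acts on them. Yet red light raises the nitric oxide signal of retinal pigment cells given pyruvate, and does nothing detectable without fuel, possibly because the response depends on how respiration is fed. More generally, "no effect" may describe what the cells were supplied with.

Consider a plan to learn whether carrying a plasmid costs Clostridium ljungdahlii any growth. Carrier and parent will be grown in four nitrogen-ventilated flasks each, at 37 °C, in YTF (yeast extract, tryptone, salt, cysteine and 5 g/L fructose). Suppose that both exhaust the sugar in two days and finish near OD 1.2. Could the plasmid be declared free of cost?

The comparison presumes that the medium lets each strain do its best. Where both are restrained by the same scarcity, a real difference may never show. YTF corresponds to the clear buffer, and the plasmid's cost to the unseen light response. The match is imperfect, because these bacteria have fuel, and more sugar would not help. What they lack, as a particular fact about this medium, is iron. Both strains will underperform, and a burden that appears only during fast growth could be missed.

Standard YTF is iron-limited for *C. ljungdahlii*, however reproducible the cultures and however complete their sugar use. The supposed result therefore shows only that no cost is detectable under iron limitation. Repeat the comparison with 20 µM iron(II), or 5.6 mg/L iron(II) sulfate heptahydrate, in every flask. Expect the parent to approach OD 2 in about a day. Confirm that its CO₂ production rate climbs until the fructose is gone, with no plateau, and then compare the strains' growth rates and yields.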